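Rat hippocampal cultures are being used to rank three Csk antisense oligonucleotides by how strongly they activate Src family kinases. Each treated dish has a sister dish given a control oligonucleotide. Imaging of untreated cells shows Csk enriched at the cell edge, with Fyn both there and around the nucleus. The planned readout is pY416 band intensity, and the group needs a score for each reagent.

Some of the Fyn lies where Csk is scarce, so removing Csk should hardly affect it.

Let M be the pY416 signal at the plasma membrane and U the unaffected remainder. If treatment multiplies M by f, the lysate changes by

W = (fM + U) / (M + U).

When U dominates, W approaches one for every reagent. Dividing by unchanged total kinase leaves W as it is.

To sample M, label intact cells with membrane-impermeable sulfo-NHS-biotin at 4°C, quench, and lyse in 1% Triton X-100 with protease and phosphatase inhibitors. Reserve input, collect the rest on streptavidin, and blot both for pY416. The beads recover a fraction c of M through its association with labeled proteins. Hot SDS would drive c toward zero.

Define R = pull-down pY416 / input pY416. Controls give cM / (M + U), and treated cells give cfM / (fM + U). With equal recovery and loading proportions,

treated R / control R = f / W.

This score approximates f while input stays steady. Report both bands, because uniform activation cancels out. Transfer from mouse cortical neurons is an assumption, so run a pilot and check recovery by probing total Src and Fyn.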